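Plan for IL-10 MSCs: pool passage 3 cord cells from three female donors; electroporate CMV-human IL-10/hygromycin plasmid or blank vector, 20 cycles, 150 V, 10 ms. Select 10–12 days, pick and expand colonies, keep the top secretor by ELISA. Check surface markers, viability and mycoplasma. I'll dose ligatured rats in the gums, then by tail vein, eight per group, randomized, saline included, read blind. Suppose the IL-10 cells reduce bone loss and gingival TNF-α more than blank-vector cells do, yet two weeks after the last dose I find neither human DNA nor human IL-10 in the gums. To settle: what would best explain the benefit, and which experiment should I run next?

I'll start with the empty gums. Human MSCs in immunocompetent rats are mostly cleared within days, intravenous cells lodge largely in the lungs, and IL-10 lasts only hours. Finding nothing at two weeks is therefore expected. Human IL-10 acts on rat cells, so a brief exposure could quiet macrophages and osteoclast formation, and the bone spared would remain measurable.

What else does the preparation do? Electroporation stresses cells and introduces immunostimulatory plasmid DNA, while hygromycin stresses even the survivors. However, the blank-vector cells share those treatments, and expansion dilutes the residues. Could these steps yield a chromosomally abnormal clone? They could, but the abnormality would have to both survive expansion and improve anti-inflammatory activity enough to spare bone. That seems much less likely than an effect of deliberately overproduced IL-10, although I would karyotype the stock.

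Colony picking concerns me more, because it undoes the pooling. The top secretor comes from one donor, while the blank cells may come from another, and cloning costs roughly twenty doublings per million cells. MSC clones vary enough in potency to contribute to the difference, and surface markers would not reveal that. Still, I selected for IL-10 output, and the benefit is just what that cytokine predicts.

My best explanation is thus transient IL-10 delivery with effects that outlast the cells, though one clone cannot prove it. Next I would give that same clone with either a neutralizing antibody specific for human IL-10 or an isotype control throughout dosing, treating blank-vector groups likewise. Losing the extra benefit would implicate IL-10 with donor and karyotype held constant, while retaining it despite verified neutralization would point to the clone. I would also sample gums, lungs and blood at about one, three and seven days to locate the exposure.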